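How much of what we detect existed before we handled the sample? When copper and zinc are restored to the protein SOD1, its free cysteines can become oxidized too. Metal content and activity look normal, so resistance to aggregation is attributed to the metals, although the oxidation may be partly responsible.

In sequencing the fragments cut out during DNA repair, some polymerases copy pieces that lack the artificial end tag, probably by starting at internal bases resembling it. Software trims away those bases, and the shortened reads suggest cuts that the cell never made.

The mechanisms differ, but in each case an active step reaches an unintended target and produces a convincing impostor.

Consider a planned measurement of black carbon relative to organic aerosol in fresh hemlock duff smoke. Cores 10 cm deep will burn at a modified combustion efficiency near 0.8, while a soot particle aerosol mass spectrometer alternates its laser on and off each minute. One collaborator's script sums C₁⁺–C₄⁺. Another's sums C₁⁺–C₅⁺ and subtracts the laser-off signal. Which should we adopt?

The active step here is laser heating, intended for soot. Its unintended target, comparable to the cysteines or the internal bases, is the organic matter that dominates smoldering smoke. This probably chars, and clusters from C₅⁺ upward can reach about 90% of the apparent black carbon signal. C₅⁺ happens to be the largest contributor, so the second script would overstate the duff's soot output. Its subtraction is no protection, because ions created by the laser are absent when it is off.

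As with the false DNA reads, the practical remedy is to exclude the suspect class. Adopt the first script and calculate black carbon as (C₁ + C₂ + C₃ + C₄)/(RIE × CE), using nitrate-equivalent signals, a relative ionization efficiency (RIE) for those four ions, and the collection efficiency (CE). Constrain C₁⁺ from C₃⁺ with the calibrant's ratio, and divide the result by laser-on organic aerosol. Support for the cutoff comes from one instrument, so verify the four-ion ratio against thermal-optical elemental carbon divided by 1.8 times vapor-corrected organic carbon.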